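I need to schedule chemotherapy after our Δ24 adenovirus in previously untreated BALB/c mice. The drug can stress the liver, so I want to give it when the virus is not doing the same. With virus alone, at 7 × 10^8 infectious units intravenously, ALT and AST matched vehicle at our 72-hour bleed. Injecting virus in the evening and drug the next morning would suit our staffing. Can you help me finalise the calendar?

Hold off on that interval, because next morning could coincide with injury your bleed missed. Enzymes can climb around 12 hours, alongside capsid-associated Kupffer cell death, then normalise. First measure ALT, AST and LDH in virus-only and vehicle groups at both 12 and 48–72 hours. Retain the later sample, since injury linked to viral gene expression can be severe. Labs see differing patterns, so check yours by adding 6- and 24-hour samples in staggered groups. Schedule the drug only after any rise has resolved and the late window is clear.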